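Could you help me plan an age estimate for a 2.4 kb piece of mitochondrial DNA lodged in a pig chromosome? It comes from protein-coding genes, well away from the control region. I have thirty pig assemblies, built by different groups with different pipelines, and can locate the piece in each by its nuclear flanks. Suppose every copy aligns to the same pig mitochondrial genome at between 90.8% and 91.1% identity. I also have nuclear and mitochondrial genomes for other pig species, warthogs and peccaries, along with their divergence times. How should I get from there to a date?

With those identities, you can date it in the ordinary way. The trouble comes when assemblies disagree. Certain mitochondrial insertions in pigs are about 2% diverged from mitochondrial DNA in some assemblies and about 10% in most, so the first kind of copy looks roughly five times younger. Your thirty copies come from different pipelines and lie within a fraction of a percentage point of one another. There is no outlier to investigate and no need to fetch raw reads.

1. Bracket the age. Find the same flanks in the related species and record which carry the insertion. It predates the split of the species that share it, and should postdate the split from those that lack it. Count an absence only where the assembly runs continuously across the empty site, because fragmented assemblies can miss insertions.

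2. Take a representative copy and keep alignments longer than 150 bp. The control region is normally excluded, and yours contains none of it.

3. If the bracket puts the insertion at up to 10 million years old, use the ancestral approach, since you also meet its requirement of more than 80% identity. Reconstruct the group's ancestral mitochondrial genome and list the sites where it differs from the modern pig sequence. Find the fraction f of these sites at which the insertion carries the modern base. The age is (1 − f) × T, where T is the ancestor's age.

4. If the insertion is older, use K/(Vmt + Vnuc). Here K is the Kimura distance between the insertion and mitochondrial DNA, Vmt is the mitochondrial substitution rate for that segment, and Vnuc is the mammalian nuclear rate, about 2.2 × 10⁻⁹ per site per year.

Computed ages in pigs often fall outside their brackets, so report the bracket and the computed age side by side.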